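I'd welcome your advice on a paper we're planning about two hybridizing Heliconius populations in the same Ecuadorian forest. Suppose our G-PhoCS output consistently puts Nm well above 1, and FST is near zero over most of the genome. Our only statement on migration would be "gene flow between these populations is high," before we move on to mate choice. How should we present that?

Present it just as you propose. At these migration levels, G-PhoCS gives Heliconius estimates whose size and direction shift from run to run, which matters when a paper quotes a precise rate or identifies a donor. Your sentence does neither. The conclusion that exchange is high survives that variation, and near-zero FST corroborates it. You therefore have no need for simulations testing direction. Keep the sentence, add "Nm > 1" with the FST evidence beside it, and carry on to mate choice.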